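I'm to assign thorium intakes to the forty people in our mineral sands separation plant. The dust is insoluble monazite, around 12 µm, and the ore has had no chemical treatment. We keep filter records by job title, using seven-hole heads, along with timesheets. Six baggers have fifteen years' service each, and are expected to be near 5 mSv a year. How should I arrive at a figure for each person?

The obvious worry is a disturbed decay chain, but untreated ore should be near equilibrium, so I can divide chain alpha activity by six.

What bothers me more is that these records describe the air around a job, and I'm being asked what entered a person. Any such conversion borrows factors that nobody has measured on that person. If they are biased, more records only make the wrong answer look more precise.

Here I'd be assuming that the head collects coarse dust, that all baggers are exposed alike, and that they breathe at a standard rate. These probably help explain why bioassay in mineral sands workers can imply three to four times the recorded intake. That evidence comes from one industry's dustier past, so I can't use it as a multiplier, but I could well be understating the highest doses.

So I'll use air sampling for all forty, and check the six baggers against their own bodies. First I'll get a sampler validated at 12 µm, sample each bagger repeatedly, and use 1.7 m³/h where the work is heavy. Once I've confirmed that the predicted signal clears detection limits and dietary background, I'll collect repeated 24-hour urines for ICP-MS, with unexposed controls, and add lung counts if feasible. Dividing each net result by the ICRP Type S prediction for 1 Bq/day gives an intake to compare with the same fifteen years of air records.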